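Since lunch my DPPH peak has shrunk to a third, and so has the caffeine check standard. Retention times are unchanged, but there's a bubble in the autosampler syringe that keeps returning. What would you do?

I'd start with the autosampler's wash bottle, which may have run low over the morning. With both peaks down equally and retention unchanged, that bubble is almost certainly costing you injection volume. Pause the sequence and find where the air gets in:

1. Top up the wash with degassed solvent, submerge the inlet and prime the syringe at least five times. If the bubble clings, purge with isopropanol, then return to your usual wash. Flush out any buffer with water first.
2. If it returns only after drawing sample, try a well-filled vial with a new pre-slit septum, check the needle depth and halve the draw speed. If it persists, flush or replace the needle, since a partial blockage can pull bubbles.
3. If it returns during priming, reseat the syringe and check the wash line fittings. If that fails, or the plunger is wet or loose, replace the syringe or its seal.

After the fix, inject caffeine five or six times, looking for this morning's area and an RSD below about 1 to 2%. If it's still low, have the injection valve's rotor seal checked.

Rerun everything since the last good check standard, because short injections look like strong scavenging. Make fresh reaction mixtures for this, as the ones in the tray will have kept reacting.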